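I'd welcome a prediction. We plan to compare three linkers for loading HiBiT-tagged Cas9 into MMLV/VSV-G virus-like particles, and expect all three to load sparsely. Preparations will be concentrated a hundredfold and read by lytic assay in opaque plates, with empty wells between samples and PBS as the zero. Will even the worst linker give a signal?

Light spilling between wells is the familiar concern, but your spacing and opaque plates should take care of it.

I would look at your zero, which removes the delivery system together with the thing delivered. Such comparisons assign the system's own effects to its contents. Acid and base fed into a dish to switch a surfactant on and off, for instance, drive vortices even when no surfactant can form, possibly by buoyancy.

Your delivery system is the particle, and untagged MMLV/VSV-G particles are known to give lytic HiBiT signal that PBS and untransfected medium lack. So expect even a useless linker to look positive. Your ranking might simply follow particle yield.

Run about three independent preparations carrying untagged Cas9, concentrated the same way. Measure p30 capsid throughout, and read everything neat, at 1:10 and at 1:100 on one plate. In the linear range, subtract buffer and then the untagged signal scaled to each sample's p30. Rank, per unit of p30, only linkers whose remainder exceeds three standard deviations of the untagged preparations.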